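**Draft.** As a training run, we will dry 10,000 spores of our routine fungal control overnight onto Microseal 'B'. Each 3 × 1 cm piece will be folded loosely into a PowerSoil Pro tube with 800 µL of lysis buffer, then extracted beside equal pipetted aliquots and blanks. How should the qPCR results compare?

**Comments.** A sample held on adhesive raises the question of how it gets off, since a separate release step can lose material unnoticed. Soaking such film in acetone or ethanol and extracting only the residue can remove all signal, for reasons still unclear.

This draft has no such step. The film goes in with the beads, and its adhesive is one that survives them. Expect roughly equal copies with and without film, and proceed as usual.

1. Beat at 4.5 m/s for two sets of three 45-second cycles, with 15-second pauses and ice after each set.
2. Purify and elute in about 36 µL.
3. Run the qPCR and compare copy numbers.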